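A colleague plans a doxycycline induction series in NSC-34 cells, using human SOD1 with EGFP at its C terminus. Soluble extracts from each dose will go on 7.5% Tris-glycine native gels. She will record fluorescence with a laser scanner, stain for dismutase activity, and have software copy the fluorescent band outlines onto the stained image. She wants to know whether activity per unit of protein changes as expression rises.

A quick analysis could suggest that the enzyme becomes less active as expression rises, even if its activity per molecule never changes. In these extracts and on these gels, SOD1-EGFP travels too close to mouse SOD1 to be measured accurately. Any mouse clearing inside an outline is assigned to the fusion. At low induction, that extra clearing is divided by a small fluorescence value, so it inflates the ratio most.

The laser scanner will give no warning, because the mouse enzyme has no fluorescent tag. An outline can fit the green band perfectly and still enclose activity from two enzymes.

My main request is that she build the inducible construct with tdTomato. SOD1-tdTomato gives activity bands that can be told apart from the mouse band and quantified. The support for this choice is working experience, as the tags have not been compared directly for accuracy, and she should not assume that tdTomato has no effect on activity or dimerization.

The revised procedure is as follows.

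1. Induce SOD1-tdTomato across the planned doses, and grow untransfected cells alongside to locate the host enzyme.
2. Cast Tris-glycine native gels with 4.5% stacking and 7.5% resolving layers, each at pH 8.8.
3. Load equal amounts of soluble extract, reserving a lane on every gel for the untransfected control.
4. Apply 60 V for 30 minutes, followed by 125 V for 2.5 hours, keeping the apparatus at 4°C.
5. Record tdTomato fluorescence on the scanner, and then develop the activity stain in the same gel.
6. Transfer the outlines and confirm that each excludes the mouse band.
7. Divide the clearing within each fusion outline by its matching fluorescence.

She can keep the EGFP version for watching induction under the microscope. For the curve of activity against dose, she should proceed with tdTomato.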